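Where does a wrong assumption end up? Virologists count the genomes founding a plant cell's infection from how often two colour reporters coincide. If they assume equal shares when one colour is rarer, the shortage of two-colour cells is read as fewer founders.

Microscopists probing arteries may assume that a sugar coat covers every site. Bare sites then return short coats and overly stiff cells, so lost coverage resembles thinning. Each time, the error surfaces in the estimate.

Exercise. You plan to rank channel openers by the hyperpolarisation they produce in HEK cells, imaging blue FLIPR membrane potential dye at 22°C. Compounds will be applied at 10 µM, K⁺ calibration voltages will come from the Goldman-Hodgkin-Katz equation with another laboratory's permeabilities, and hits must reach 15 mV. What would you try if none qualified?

Solution. The permeabilities are imposed, like the equal shares and the unbroken coat, and dye sensitivity takes up their error. Excessive Na⁺ and Cl⁻ terms make the dye seem too responsive, so real hits could miss the threshold.

Fluorescence alone cannot separate voltage from sensitivity, so use an outside benchmark, an apparent dye charge near −0.7. A fitted magnitude of 1 or more suggests underestimation. Refit with Nernst voltages above 10 mM K⁺, allowing an intercept. Agreement with voltage clamp can be about 10%, provided K⁺ dominates, which varies among HEK cultures. A magnitude well below 0.6 may inflate effects twofold or more, and needs electrical verification before you declare hits.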